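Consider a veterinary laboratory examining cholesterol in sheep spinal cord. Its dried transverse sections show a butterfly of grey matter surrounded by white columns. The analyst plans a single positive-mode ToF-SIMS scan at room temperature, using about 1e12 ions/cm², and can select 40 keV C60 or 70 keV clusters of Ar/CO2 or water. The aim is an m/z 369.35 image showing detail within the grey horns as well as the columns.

Each count in such an image arises when an impact ejects a molecule, the molecule acquires charge, and the resulting ion survives to be detected. Selecting a projectile for softness attends only to survival. Thus, in dried brain, 40 keV C60 delivers more m/z 369 than the softer Ar/CO2, which can leave grey matter almost empty. C60 sometimes does so too, and experience varies between laboratories. Water clusters assist the charging step and reveal both tissue types.

The analyst should therefore begin with water at about 0.20 eV/u, which means roughly 20,000 molecules per cluster at 70 keV. Because this guidance comes from limited work on brain, it needs checking on surplus cord. Apply the same dose with each beam, measure about five regions in the horns and five in the columns, and compare mean yields, where yield = counts / (dose × area). Adopt a beam that shows the horns clearly, and consult independent concentration measurements before treating brightness as abundance.

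The order depends on sample and polarity. Water leads on pure films and in negative mode, whereas C60 may surpass it on tissue in positive mode.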